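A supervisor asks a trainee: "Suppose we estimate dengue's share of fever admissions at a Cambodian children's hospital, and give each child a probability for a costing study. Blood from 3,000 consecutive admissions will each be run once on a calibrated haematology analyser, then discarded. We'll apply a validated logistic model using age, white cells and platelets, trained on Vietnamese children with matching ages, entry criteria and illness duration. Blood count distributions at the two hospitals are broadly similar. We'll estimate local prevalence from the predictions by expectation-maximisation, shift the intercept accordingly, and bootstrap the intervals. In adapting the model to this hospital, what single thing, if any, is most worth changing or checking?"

We start with what the analyser gives us, which is white cell and platelet counts. The model scores a child highly when these are low for their age, whatever made them low. Expectation-maximisation then asks what mixture of Vietnamese dengue and Vietnamese non-dengue patients would best reproduce the Cambodian scores. For that to give us prevalence, each group must look the same in both hospitals.

We can set aside several worries. Calibration and the small imprecision of automated counts make a single run adequate. Matching ages, entry criteria and illness duration removes the obvious reasons for dengue itself to look different, and 3,000 consecutive admissions limit selection and sampling error.

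The non-dengue group is less secure. Typhoid, rickettsial infections, malaria and other viruses can also lower platelets, white cells or both, and their shares vary by place and season. Suppose, for illustration, that true dengue prevalence is 20%, and an extra tenth of the remaining children have dengue-like counts. We would estimate about 28%, then shift the intercept and inflate everyone's probability. The costing study would assign those other illnesses' costs to dengue.

Do the similar blood count distributions protect us? A hospital with less dengue and more of these illnesses could have just the same distributions, so they do not. Bootstrapping would give us a narrow interval around the same biased answer. Nothing we plan to record separates the two explanations, and discarding the blood removes our chance to do so later.

The one change we should make is to save plasma from a random subset across the whole recruitment period and test it for dengue, using PCR or NS1 with IgM for later presentations. About 400 children would give a direct prevalence estimate within roughly four percentage points at 20%, and let us check and recalibrate the probabilities locally. Without those diagnoses, we run a real risk of costing dengue-like blood counts as dengue.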